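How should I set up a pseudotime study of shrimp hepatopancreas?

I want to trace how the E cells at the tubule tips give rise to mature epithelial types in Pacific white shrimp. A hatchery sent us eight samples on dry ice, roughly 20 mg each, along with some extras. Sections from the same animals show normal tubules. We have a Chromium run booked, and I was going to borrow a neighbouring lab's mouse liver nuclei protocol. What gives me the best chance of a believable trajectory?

Check that borrowed protocol for detergent and take it out. Shrimp hepatopancreas that has been frozen releases nuclei simply by thawing in buffer. The familiar five to ten minutes in 0.03% Tween-20 can destroy those unprotected nuclei, and you should not count on RNase or protease inhibitors to save them. Damaged nuclei also leak RNA, so pseudotime may end up following quality instead of differentiation.

Mix a stock of 146 mM NaCl, 21 mM MgCl₂, 1 mM CaCl₂ and 10 mM Tris-HCl, pH 7.5. Your mincing buffer is 2 mL of this plus 20 µL of 2% BSA and 1.86 mL nuclease-free water. Your wash is stock diluted with an equal volume of water, with 40 U/mL RNase inhibitor.

1. Let one frozen piece thaw directly in 1 mL of mincing buffer on ice, without a separate lysis period.
2. Snip it finely with spring scissors for 60 seconds.
3. Triturate for 30 seconds using a P1000, then 30 using a P200.
4. Run it through a 40 µm strainer followed by a 20 µm one, so debris cannot block the chip.
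5. Rinse the well and strainers with another 1 mL of mincing buffer, and add 3 mL of wash.
6. Pellet for five minutes at 500 g and 4°C.
7. Take up the pellet in 400 µL of wash, which is 20 µL per milligram, then count and load.

Practise on your extras, because the case against Tween is qualitative and these settings are only working values. Stained nuclei should be free and smoothly outlined. Ease off if they bleb, try undiluted stock salts alongside if they swell, and chop more only if they are stuck in fragments.

After sequencing, remove doublets and correct for ambient RNA. Root the epithelial trajectory in the E cells, then check that it appears across animals and does not merely track counts per nucleus.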